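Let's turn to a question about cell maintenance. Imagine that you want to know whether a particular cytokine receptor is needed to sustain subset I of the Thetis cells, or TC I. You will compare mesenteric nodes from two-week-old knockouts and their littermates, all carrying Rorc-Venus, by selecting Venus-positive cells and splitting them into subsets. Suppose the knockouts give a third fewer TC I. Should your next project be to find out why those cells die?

What catches a specialist's eye is that Venus was selected first. In normal pups of this age, some 40–50% of mesenteric node TC I show no Venus at all. You are counting only part of the subset, so your drop could mean fewer cells, or it could mean the same cells expressing less reporter. Those lead to very different projects. And before you suggest RORγt-Cre fate mapping, it misses most of the dark cells too.

So count again, with RORγt out of the gates. Take live singlets, and sensibly CD45-positive ones. Dump everything bearing TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, along with Siglec-F-high cells. Keep what is MHC class II-high and NCAM1-positive. That is your total. Now look at Venus within it, in each genotype.

If the total holds while the Venus-positive share falls, the evidence points to altered expression. If the total falls, you have a shortage of cells to explain. Let that total choose your next project.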